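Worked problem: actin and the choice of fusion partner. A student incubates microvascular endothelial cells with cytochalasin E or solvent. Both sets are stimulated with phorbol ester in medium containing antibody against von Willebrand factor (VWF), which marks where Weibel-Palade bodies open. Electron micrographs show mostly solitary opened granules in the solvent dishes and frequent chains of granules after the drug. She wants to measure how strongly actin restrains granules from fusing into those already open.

A quick subtraction would credit actin with an effect that probably requires the antibody. Cytochalasin alone can leave fused granules open for over five minutes without increasing cumulative fusion, so persistence does not explain the chains. Antibody traps VWF and does little alone, but with both present, expect the cumulative share to rise from about a tenth to about half. Antibody in both arms therefore does not cancel out. The favoured explanation is that retained cargo stalls clathrin-mediated retrieval, leaving fusion machinery on the granule.

1. Set up four arms: drug and solvent, each with and without antibody during stimulation. This step matters most. Keep the medium neutral, because pH 5.5 prevents VWF unfurling and also obstructs release.
2. Fix the cells, then label external VWF with antibody and 10 nm gold, without permeabilisation.
3. In serial sections, score the fraction of fused granules clearly touching another granule. The drug's own effect is drug minus solvent without antibody. The interaction is (drug minus solvent with antibody) minus (drug minus solvent without antibody).
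4. Count clathrin-coated buds connected to each fused granule in at least one section, excluding uncoated tubules. Expect buds on about a quarter of control granules and on most where cumulative fusion is marked. Extra buds may reflect slower scission.
5. Test retrieval with 25 µM Dynasore, added 15 minutes beforehand, and separately by AP-2 depletion. Confirm that transferrin uptake is blocked. Both should increase cumulative fusion. Compare fractions, since depletion also increases granule number.
6. Film fluorescent VWF without antibody to check the order of fusion. Estimates will be lower because emptied granules become invisible.

An increase confined to the antibody arms indicates obstructed release. One that survives without antibody belongs to the drug, which may itself impair release or retrieval.

These proportions rest on limited evidence from one cell type and stimulus, so check them against your own controls. Contact is only a proxy for fusion, accumulation of fusion machinery is unproven, and stimuli that recruit no actomyosin ring may behave differently.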